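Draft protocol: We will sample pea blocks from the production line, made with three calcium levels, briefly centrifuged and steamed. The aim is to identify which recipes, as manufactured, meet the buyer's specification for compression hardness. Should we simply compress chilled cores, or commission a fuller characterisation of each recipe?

Comments: Compression is enough. Hardness responds to flaws as well as material, which misleads when it stands in for just one of them. Calcium can weakly gel a suspension and trap air, which heat enlarges into voids, probably softening the block. A claim about the protein network would therefore need small-strain modulus and cut sections.

Here, however, hardness itself is what the buyer specifies, and you are testing the real product. Any voids belong to the blocks being sold, so explaining the softness cannot change a pass or fail.

1. Core blocks from several batches per recipe.
2. Compress at the buyer's specified temperature, speed and strain.
3. Accept the recipes that meet the specification.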